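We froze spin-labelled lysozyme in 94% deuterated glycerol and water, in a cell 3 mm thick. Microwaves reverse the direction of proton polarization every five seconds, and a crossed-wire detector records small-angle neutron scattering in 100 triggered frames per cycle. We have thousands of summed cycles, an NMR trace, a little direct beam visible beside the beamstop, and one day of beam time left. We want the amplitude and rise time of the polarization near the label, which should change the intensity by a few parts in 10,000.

Start with what a pixel counts. In frame k of M, it receives static scattering B and a small signal s(k). Its response can also follow the framing, probably through the readout:

I(k) = [B + s(k)][1 + ε cos(2πk/M − φ)] + L(k).

Here ε can be about 7 × 10⁻⁴, and φ shifts from row to row. Under even illumination, radial averaging largely cancels these phases. Leaked beam hits too few pixels for that, and its modulation spreads along their wires. This is L, which grows toward low Q.

Subtracting the cycle mean and averaging radially therefore gives

Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ ≈ s(Q,k) + A(Q,k),

where A is the remaining detector term. It repeats every cycle, so summing never removes it, and it can cancel the signal. A blank has Z ≈ A, so **s ≈ Z(sample) − Z(blank)**, provided that the detector behaves identically in both runs. The procedure follows.

1. Inspect the image and minimize leakage. If you move the beamstop, remeasure the sample.
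2. Run matched solvent with identical microwave cycling, trigger, frames, geometry and beamstop, to comparable statistics.
3. Do not normalize frames by the spot. For this cell, ΔT/T ≈ 0.1ΔP, so an NMR polarization change of 10⁻⁴ predicts only 10⁻⁵. Division would imprint the spot's much larger detector modulation everywhere.
4. On a common scale, calculate each run's Z, then C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). Add harmonics only if residuals require them.
5. Map atan2(S,C) in bright pixels, looking for regular row steps. Compare rows crossing the spot with strips avoiding it.
6. Subtract both blank coefficients at each Q, then fit amplitude and rise time.
7. Separately, fit the sample's Z with the signal, NMR-constrained incoherent scattering and a smooth background in Q and time. Report disagreement as systematic uncertainty.

These magnitudes come from one detector, so measure your own.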